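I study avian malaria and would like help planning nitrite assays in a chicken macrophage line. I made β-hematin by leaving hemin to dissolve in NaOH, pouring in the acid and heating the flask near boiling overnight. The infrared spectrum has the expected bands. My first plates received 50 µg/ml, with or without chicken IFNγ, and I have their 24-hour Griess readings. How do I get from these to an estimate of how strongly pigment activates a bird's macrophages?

Start by imaging your powder. Quick acidification, no stirring and high heat favor clumps of roughly 0.1 µm crystallites, which have the same infrared bands as parasite-sized crystals. In a mouse macrophage line, expect such material to roughly triple IFNγ-induced nitric oxide at your dose, where parasite-sized synthetic crystals double it. Those figures may not carry over to chicken cells, so measure the difference yourself.

1. Make a new batch. Stir 500 mg hemin in 100 ml degassed 0.1 M NaOH for 30 minutes, then stir in propionic acid dropwise over 20 minutes to about pH 4. Leave it unstirred at 70°C for 18 hours, wash with bicarbonate, water and methanol, and vacuum-dry.
2. Confirm uniform 0.8–1.0 µm crystals by scanning electron microscopy.
3. Plate both batches at 5, 25 and 50 µg/ml, with and without IFNγ. Divide nitrite with crystals plus IFNγ by nitrite with IFNγ alone.
4. Include natural pigment at matching heme doses.

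The last step answers your question about birds. Natural pigment carries lipids and could be more stimulatory than either batch.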